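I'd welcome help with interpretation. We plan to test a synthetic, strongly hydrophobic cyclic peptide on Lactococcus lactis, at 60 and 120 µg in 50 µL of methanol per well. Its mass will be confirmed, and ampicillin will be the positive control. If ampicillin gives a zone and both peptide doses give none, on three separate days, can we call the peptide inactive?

Both doses put a clump-prone material at high concentration, which can conceal a property that dilution would expose. In magnetic resonance work, a folded protein can look unfolded because aggregation wipes out its core signals. Your blanks might be just as deceptive, and ampicillin would show only that the lawn can be inhibited.

You could conclude only that those doses give no zone. A hydrophobic peptide can inhibit strongly at one dose and not at all at ten times that dose. Aggregation is an untested explanation, and the frequency is unknown. Add 0.05, 0.5 and 5 µg from the same stock, at the same volume, beside the heavy wells. If any inhibits, bracket its lower and upper limits in twofold steps.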